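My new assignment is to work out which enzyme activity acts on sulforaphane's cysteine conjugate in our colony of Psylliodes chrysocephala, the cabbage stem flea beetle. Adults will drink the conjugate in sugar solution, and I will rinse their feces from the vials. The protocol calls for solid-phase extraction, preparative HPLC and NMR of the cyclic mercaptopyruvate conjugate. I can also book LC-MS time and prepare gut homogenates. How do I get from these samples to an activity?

The usual reasoning is to isolate the conjugate, see that the cysteine nitrogen is missing, and conclude transamination. It fails because nitrogen can also leave during my workup. These beetles' fecal extracts contain a 4-amino analogue that keeps it, and both of my purification steps partly convert that analogue to the 4-hydroxy compound I am isolating. The extent has never been quantified.

I shouldn't dismiss the hydroxy form as purely a purification product, either. It is already abundant in stored, acidified crude extracts. How much the living beetle makes is unknown.

So my first injection will be crude extract, next to extract from beetles given precursor-free sugar solution. I want [M−H]− 296.009 for the hydroxy form and 295.025 for the amino form, which comes off a reversed-phase column earlier. If the lighter peak is missing, it could still have converted before I looked.

If it is there, I will feed the [¹³C₃,¹⁵N]cysteine conjugate. The amino form goes up four daltons and the hydroxy form three, putting both at m/z 299, so I must go by retention time. That establishes where the nitrogen came from, but not which route makes most of the hydroxy form.

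To isolate the analogue, I will freeze-dry the extract, re-extract with pure water, remove the co-eluting nitrile with dichloromethane, run preparative HPLC, and freeze-dry again. This works, though some will still convert. I will reinject the fraction over time, watching for hydroxy to rise as amino falls, and note that my hydroxy amounts may include converted analogue.

The analogue might be made by enzymatic oxidation, with transamination possibly running in parallel. The first thing to try is whether gut homogenates need a keto acid or oxygen for each product, bearing in mind that some oxidations proceed without oxygen. I will carry both activities forward until an enzyme assay tells them apart.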